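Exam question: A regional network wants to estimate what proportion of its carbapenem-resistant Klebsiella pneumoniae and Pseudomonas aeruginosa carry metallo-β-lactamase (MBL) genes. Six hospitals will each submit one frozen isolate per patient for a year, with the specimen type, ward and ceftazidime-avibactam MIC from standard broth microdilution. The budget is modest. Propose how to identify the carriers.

Model answer: The tempting economy is to use an existing functional result to decide which samples get a direct test. Such a filter loses any carrier whose enzyme is held back by the assay conditions. Because rejected samples are never examined, the survey cannot detect its own losses.

Here the filter would be ceftazidime-avibactam resistance, which is expected of MBL producers because avibactam does not inhibit their enzymes. Yet MBLs require zinc, and standard broth seems to offer too little for some strains to grow at the breakpoint. Prevalence would be underestimated. A borrowed correction factor would not repair this, since the share of carriers testing susceptible varies by collection, from roughly 3–10% in P. aeruginosa to anywhere between none and nearly a quarter in Enterobacterales. The cause of the highest rates is unknown.

Susceptibility, even by microdilution, excludes an MBL in neither species. The network should run PCR for NDM, VIM and IMP regardless of the MIC. If it cannot afford to test everything, it should draw a random sample within each species and hospital. It should report both gene prevalence and the fraction of carriers that test susceptible, and alert the submitting hospital to each such isolate. Before attributing any of these to zinc, it should check enzyme activity by EDTA-modified carbapenem inactivation, and sequence inactive carriers to look for a broken gene.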